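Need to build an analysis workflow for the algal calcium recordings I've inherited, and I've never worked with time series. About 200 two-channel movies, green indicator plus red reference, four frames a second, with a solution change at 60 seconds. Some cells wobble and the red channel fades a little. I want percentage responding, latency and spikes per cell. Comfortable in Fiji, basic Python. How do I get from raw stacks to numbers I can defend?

Use Fiji to extract one green/red trace per cell, then Python to score the traces. Develop the workflow on ten varied movies and freeze the settings before running all 200.

Import with Bio-Formats and check the timestamps. Find cells in the red channel, so that selection doesn't favour responders. TrackMate will follow the wobble and export both channels' mean intensities, using a spot diameter matched to the cell. Subtract a cell-free background from each channel, and log exclusions for saturation, detachment or lost focus. Save a CSV with one row per cell per frame.

In pandas, divide green by red, which cancels much of the movement. Red fading makes this ratio creep upwards, so first correct it by dividing red by a fitted line or exponential, doing the same for green's quiet stretches if it fades too. Take the median ratio from 10 to 55 seconds as R0 and calculate (R − R0)/R0. Estimate each cell's noise as 1.48 times the median absolute deviation over that window.

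Detect spikes with scipy.signal.find_peaks, starting with height and prominence of four times the noise, a minimum width of two frames and a separation of four frames. If these are Chlamydomonas loaded with Oregon Green BAPTA and Texas Red, osmotic spikes can be only several percent high, so check that the threshold comes out near 3%, smoothing lightly if needed. Check the marked peaks on about fifty traces with treatments hidden. A spike caused only by red dipping is an artefact.

Call a cell responding if it spikes within a fixed window, say 60 to 120 seconds. Latency is the time from solution change to the first spike's threshold crossing, for responders only, and includes any tubing delay. Count spikes over the same window, stating whether non-responders are included.

To defend the numbers, run the detector on the first minute and any mock exchanges to get a background rate, then show that the conclusions survive thresholds of three and five times the noise. Summarise by independent culture or day, because cells in one movie aren't independent replicates. Keep strains and stimuli separate too, since wall-deficient Chlamydomonas, for example, can respond readily to salt yet stay flat on dilution.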